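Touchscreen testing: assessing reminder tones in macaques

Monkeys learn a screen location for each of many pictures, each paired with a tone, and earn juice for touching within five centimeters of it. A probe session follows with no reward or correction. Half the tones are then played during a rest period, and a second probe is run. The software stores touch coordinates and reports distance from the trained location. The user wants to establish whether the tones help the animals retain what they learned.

The five-centimeter reward window is the detail that matters. A monkey paid for near misses has no reason to correct them and may retain its own displaced location for each picture. A tone carries no position, so it would presumably reinforce that displaced memory.

The software's score can hide this. A touch 36 millimeters from the target that later shifts 15 millimeters sideways ends 39 millimeters away, which looks like only 3 millimeters of loss. Subtracting or covarying first-probe error cannot restore the missing direction. Measure from the animal's own earlier touch.

1. Discard likely guesses on the first probe, such as errors over two standard deviations above that animal's mean. Match the remaining cued and uncued pictures on first-probe error.

2. Using the first touch (x1, y1), second touch (x2, y2) and trained location (xs, ys), calculate both scores:

   drift = sqrt((x2 − x1)² + (y2 − y1)²)

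   error = sqrt((x2 − xs)² + (y2 − ys)²)

   Designate drift in advance as the main measure of stabilization.

3. Pool the conditions and confirm that mean drift is below mean error in most animals. The reasoning comes from human memory, so this check is essential. If it fails, the initial misses may be largely reaching noise, and error is safer.

4. Subtract each animal's mean cued drift from its mean uncued drift, and test the differences against zero. Positive values indicate stabilization.

5. Assess random touches by fitting a two-dimensional Gaussian plus a uniform density of 1/screen area, pooling animals if trials are scarce. Center the Gaussian first on the earlier touch and then on the trained location. For each fit, compare conditions on the share of touches more probably from the Gaussian.

Report both scores, because consistent touches can still be inaccurate and support for drift's greater sensitivity is limited. Favor error if correctness is the question or if targets were displayed again between probes.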